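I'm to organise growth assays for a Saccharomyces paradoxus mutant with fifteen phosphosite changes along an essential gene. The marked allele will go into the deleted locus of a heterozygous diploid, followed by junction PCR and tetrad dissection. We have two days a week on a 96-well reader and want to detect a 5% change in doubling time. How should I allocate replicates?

Replicates would all descend from one event in which a many-part edit met an intact original. Such an event can preserve just some of the parts, probably owing to recombination or repair, and descendants inherit the omissions. That occurs in S. cerevisiae, so I should check here. If the wild-type chromosome restores sites in my one transformant, a plateful of its spores could give me a very precise underestimate of the defect.

Replication must therefore start with several independent transformants, and I can't take a correctly placed marker as proof of fifteen substitutions. I'll sequence the whole gene from each haploid before booking the reader, and spread wells and days across those that are complete. Partial alleles won't be pooled with them. I'll also reserve time, in case sites keep reverting, to make deletion haploids with the allele on a centromeric plasmid, resequence them, and assay them against wild type on the same vector.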